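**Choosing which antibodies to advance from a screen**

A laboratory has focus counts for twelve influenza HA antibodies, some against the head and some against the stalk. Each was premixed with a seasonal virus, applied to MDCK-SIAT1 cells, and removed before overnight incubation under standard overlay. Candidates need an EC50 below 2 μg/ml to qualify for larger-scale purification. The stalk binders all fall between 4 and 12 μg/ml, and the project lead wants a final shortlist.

Retest with antibody in the overlay before rejecting any stalk binder. These antibodies can suppress foci largely by limiting spread after entry, and the screen removed them before that stage. The resulting penalty can be around tenfold, enough to put every one of these candidates on the wrong side of the cutoff. Its size varies, so dividing the old values by ten is no substitute for measuring again.

1. **Use one schedule for the whole panel.** Keep preincubation, since head antibodies that block attachment may need it, and maintain antibody through to fixation.
2. **Reset the range.** Center eight threefold dilutions on the EC50 expected with continuous exposure. For the stalk candidates, 30 down to 0.014 μg/ml is a reasonable start. Include untreated controls.
3. **Infect.** Adsorb the mixtures to confluent cells in 24-well plates for one hour at 37°C, using a dose that gives 30 to 60 foci in control wells.
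4. **Dose the overlay.** Exchange each inoculum for 0.5% Avicel containing the matching final antibody concentration.
5. **Score.** After 16 to 20 hours, stain for nucleoprotein. Apply a predetermined minimum of five infected cells per focus, so that arrested infections register as inhibited.
6. **Rank again.** Fit 100 × (1 − treated foci / untreated foci) against log concentration, then apply the cutoff to the new EC50s. Record timing and focus size with the shortlist.

Later stalk-only screens may not need preincubation, but that expectation rests on a single antibody and cell line. For each finalist, run continuous, overlay-only and washout exposure in parallel, at least in triplicate, extending washout to about 100 times the continuous EC50. Express each EC50 relative to the continuous value. Omit preincubation only where the overlay-only ratio is indistinguishable from one. A high washout ratio confirms that the original screen undersold the candidate.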